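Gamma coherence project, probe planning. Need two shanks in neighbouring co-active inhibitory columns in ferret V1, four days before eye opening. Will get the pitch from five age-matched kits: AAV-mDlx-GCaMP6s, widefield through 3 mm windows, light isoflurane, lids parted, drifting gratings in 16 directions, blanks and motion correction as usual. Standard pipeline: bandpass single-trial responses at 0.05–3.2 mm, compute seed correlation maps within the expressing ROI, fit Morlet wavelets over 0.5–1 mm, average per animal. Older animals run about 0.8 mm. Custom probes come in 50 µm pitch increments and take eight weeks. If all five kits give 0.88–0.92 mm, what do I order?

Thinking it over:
The tempting order is 900 µm, with five animals agreeing to within one pitch increment. Before spending eight weeks on it, I should ask what else could make them agree. Growth doesn't explain spacing wider than in older animals, since an expanding cortex should, if anything, spread columns apart. A 3 mm window holds only about three cycles, which limits precision but wouldn't alone erase a real pattern. Isoflurane could weaken or broaden responses, though light anaesthesia is compatible with seeing columns.

The larger assumption is that grating-evoked inhibitory activity is already columnar four days before eye opening. Interneurons this young may pool input broadly and respond as a nearly uniform sheet, even if spontaneous activity is patchy. Nothing in my pipeline tests that. A broad response, shaped by uneven expression, filtered and cropped to the ROI, still produces seed maps with spatial structure. The wavelet fit then has to return something between 0.5 and 1 mm.

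Smooth maps have most of their power at long wavelengths, so many fits would land at or near the 1 mm ceiling, with noise pulling some lower. Their average could easily be 0.9 mm. It would also repeat across kits, because they share the filter, window and search limits. Tight agreement just below the ceiling, and above the older value, therefore cannot distinguish real columns from their absence. If there are none, my coherence measurement would compare two arbitrary points in one active field.

I can resolve this with the same recordings. I'll look at unfiltered, blank-subtracted single trials for recurring patches separated by troughs, and refit with the wavelet range extended towards 2 mm. Real spacing should hold its peak near 0.9, while an artefact should drift upwards with the limit.

So I order nothing on those five numbers alone. I think an artefact is somewhat more likely than not. The 900 µm order goes in only if patches are visible and the peak stays put.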